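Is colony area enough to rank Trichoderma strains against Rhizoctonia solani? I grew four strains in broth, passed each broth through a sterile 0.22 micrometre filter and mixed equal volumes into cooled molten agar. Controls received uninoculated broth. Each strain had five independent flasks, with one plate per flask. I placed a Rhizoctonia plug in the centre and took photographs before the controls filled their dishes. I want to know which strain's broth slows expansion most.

Yes, area answers that question. It becomes unreliable when living Trichoderma invades a colony and visible coverage is taken as the amount of colonization. Hyphae may then be buried against the agar or crowded more tightly in one strain than another, and you would need absolute qPCR with Trichoderma-specific primers on the whole harvested colony. Your filtration removed spores and hyphae, so these plates contain no antagonist that could invade.

Set the scale in each photograph, trace the Rhizoctonia margin and record the enclosed area. For each plate, calculate percent inhibition as 100 × (1 − treated area/mean control area). Use images taken at the same time after inoculation, and apply the same rule for locating the margin throughout. Plot all five values for each strain, then compare strains by ANOVA and Tukey's test if their variances are reasonably similar.

State that the percentages are based on area, since diameters give different values. Your ranking will describe how these filtrates limit expansion on agar at the concentration you used.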